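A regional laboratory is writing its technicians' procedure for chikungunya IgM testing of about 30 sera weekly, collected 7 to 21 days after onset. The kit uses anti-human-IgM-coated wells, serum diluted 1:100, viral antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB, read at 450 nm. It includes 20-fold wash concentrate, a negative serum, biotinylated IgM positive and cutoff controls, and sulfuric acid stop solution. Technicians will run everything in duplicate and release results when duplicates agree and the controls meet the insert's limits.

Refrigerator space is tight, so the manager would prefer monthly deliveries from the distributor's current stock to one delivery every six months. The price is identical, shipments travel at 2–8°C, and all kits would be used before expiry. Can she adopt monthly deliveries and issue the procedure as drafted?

Monthly deliveries cost no more, travel cold and will be used in date, so storage and expiry give you no reason to refuse. Your sampling window suits IgM, and the capture format limits competition from IgG. What changes is that you get more shipments and potentially more lots. That is manageable if your controls would reveal a weak kit, so would they?

The color comes from peroxidase held in the well through biotin. For a patient, that requires captured IgM to bind viral antigen, which then binds the biotinylated detection antibody. But your positive and cutoff controls are themselves biotinylated IgM. As described, they can bind the coated well and recruit streptavidin-peroxidase directly, with no antigen or detection antibody involved. They therefore check capture, conjugate and substrate while bypassing the reagents that make this a chikungunya test.

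If the antigen were weak, degraded or omitted, those controls could still pass, the negative serum would stay negative, and infected patients could read negative in perfectly agreeing duplicates. The same goes for the detection antibody. With about 30 sera weekly, a run of negatives might not look odd. Nothing shows that any lot is faulty, but I am fairly confident the drafted release rule could not detect this failure. Six-month deliveries would reduce lot changes while leaving the same gap for storage damage and pipetting errors.

Adopt monthly deliveries, but amend the procedure before issuing it. Require a known, weakly positive chikungunya IgM serum, stored in frozen aliquots and processed like a patient sample, to fall within established limits on every run before results are released. Use that same serum to compare each new lot or shipment with the current one before it enters service.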